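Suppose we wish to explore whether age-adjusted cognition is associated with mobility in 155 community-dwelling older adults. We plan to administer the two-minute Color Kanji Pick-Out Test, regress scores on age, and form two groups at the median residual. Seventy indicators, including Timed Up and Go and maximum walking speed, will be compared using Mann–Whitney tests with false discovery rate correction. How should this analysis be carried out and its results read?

I first wonder whether the median split could manufacture an association. A cut chosen without reference to mobility does not inflate false positives in these simple comparisons. It mainly loses information, shrinking a correlation by roughly a fifth. With 77 and 78 people, I could detect about 0.45 standard deviations before correction, and roughly 0.6 to 0.7 afterwards if few indicators differ.

Does age really cancel when only cognition is adjusted? The residuals are uncorrelated with age, so the groups should have similar ages. Age-related variation in mobility then mostly adds noise. Marked curvature or a test ceiling could spoil that balance, but a residual plot and the groups' age distributions would show it.

Sex and education are not balanced by this procedure. Schooling could influence a kanji reading task, and a sex imbalance would particularly affect any strength or body-size indicators. I would tabulate both, though they limit the explanation of an association without invalidating the exploration.

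I would proceed as planned: check the age fit, split at the median residual, run two-sided Mann–Whitney tests and apply Benjamini–Hochberg correction across all seventy, reporting medians, effect sizes and adjusted p-values. A supporting regression on continuous score, age, sex and education would show how robust the findings are. A surviving difference means that people scoring well for their age tend to differ on that indicator, without establishing cause. A nonsignificant result leaves a modest association possible.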